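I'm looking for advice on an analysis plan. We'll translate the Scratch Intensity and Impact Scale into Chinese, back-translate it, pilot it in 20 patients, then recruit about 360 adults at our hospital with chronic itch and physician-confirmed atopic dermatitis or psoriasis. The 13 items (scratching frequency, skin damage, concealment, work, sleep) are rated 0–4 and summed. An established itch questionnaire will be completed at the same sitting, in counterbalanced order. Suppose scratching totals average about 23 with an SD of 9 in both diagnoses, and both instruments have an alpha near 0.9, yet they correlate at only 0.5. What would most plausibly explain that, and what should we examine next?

The most plausible explanation is that the instruments measure related but different things. Itch is a sensation, while your scale covers a behaviour and its consequences. Some patients resist severe itch, others scratch from habit or during sleep, and concealment and work problems depend on lesion site and personal circumstances. A correlation of 0.5 is reasonable evidence of convergent validity.

Measurement error explains little of the gap. With both reliabilities near 0.9, correcting for attenuation raises the correlation only to about 0.56. Nor is it likely to be a sampling accident, since 360 patients give a rough 95% confidence interval of 0.42 to 0.57.

A pile-up at the lowest or highest total could weaken a correlation, but it would have to involve a large share of your patients. On a scale of 0 to 52, a mean of 23 with an SD of 9 lies about 2.6 SDs above the floor and 3.2 below the ceiling, leaving too few people at either limit to explain the result. The matching score distributions also argue against an effect of pooling diagnoses, and completing both instruments at one sitting in counterbalanced order deals with timing and order.

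Next, examine which parts of the scale track itch. Check whether factor analysis separates scratching intensity from its impact, then correlate each subscale with the corresponding domains of the itch questionnaire. State your predictions beforehand: scratching frequency should relate most closely to itch frequency and severity, sleep items to itch-related sleep disturbance, and concealment less closely to either. If you can collect clinician-rated excoriation or a dermatology quality-of-life score, test whether scratching predicts it after accounting for itch. That would show whether the information unique to your scale is clinically useful.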